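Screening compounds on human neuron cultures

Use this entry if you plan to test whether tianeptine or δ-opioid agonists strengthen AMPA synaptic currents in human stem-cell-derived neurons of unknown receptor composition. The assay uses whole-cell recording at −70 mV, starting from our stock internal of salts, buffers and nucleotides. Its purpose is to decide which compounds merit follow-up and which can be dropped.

1. Add 100 µM spermine to the internal. In juvenile mouse CA1, omitting it lets currents grow and hides drug enhancement, so treat that as a possibility in human cultures.
2. Interleave spermine-free cells, with 10 µM gabazine on both groups to exclude GABA-A disinhibition. Results vary between labs, making a local check necessary.
3. Before dosing, compare minutes 10–15 with the first 30 seconds after break-in, because a late baseline conceals growth.
4. If a compound works only with spermine, retest every spermine-free negative before dropping it.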